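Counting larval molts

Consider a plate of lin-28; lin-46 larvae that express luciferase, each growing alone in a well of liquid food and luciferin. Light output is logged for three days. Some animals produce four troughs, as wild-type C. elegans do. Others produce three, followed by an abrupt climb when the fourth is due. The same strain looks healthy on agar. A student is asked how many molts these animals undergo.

A climb that takes the place of a trough may itself be a molt, one in which the pharyngeal cuticle was not shed. Counting troughs misses it, and assuming vulval bursting overstates immediate death. Retrieve these animals from their wells, along with four-trough siblings, because worms on agar can lack the defect. The trace alone is not proof, so use DIC microscopy to seek old cuticle held by the mouth plug, and check the vulva for extruded tissue. Where shedding failed, report four molts attempted and three completed in liquid culture.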